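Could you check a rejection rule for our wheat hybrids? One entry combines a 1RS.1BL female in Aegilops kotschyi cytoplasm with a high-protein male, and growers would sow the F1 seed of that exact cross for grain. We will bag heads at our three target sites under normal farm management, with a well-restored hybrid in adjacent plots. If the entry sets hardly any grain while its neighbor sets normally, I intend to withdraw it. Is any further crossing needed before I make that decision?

No, your rule is sound. Further crossing matters when someone wants to conclude from a barren F1 that the male has no restorer. With kotschyi cytoplasm and the Pavon 1RS.1BL tester, certain males give almost seedless F1s even though their chromosome 1B restores in the greenhouse after a backcross to the maintainer.

Your growers, however, would sow the F1 itself. You are measuring the very genotype you would sell, in the places where it would be grown, and fertility in a later generation would put no grain in their harvest.

Bag heads of both hybrids before flowering at every site. At maturity, count seeds and spikelets and compare seeds per spikelet. The neighboring hybrid will tell you whether weather or the bags themselves have depressed seed set. Enter the outcome against this particular combination of parents, and judge any other hybrid from the same male by its own F1.

If the neighbor fills its heads and the entry stays nearly empty, withdraw the entry without spending a season on backcrosses.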